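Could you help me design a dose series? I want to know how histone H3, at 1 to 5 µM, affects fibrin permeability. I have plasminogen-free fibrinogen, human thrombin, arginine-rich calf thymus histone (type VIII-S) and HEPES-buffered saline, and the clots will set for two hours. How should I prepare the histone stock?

Any stock made from that bottle would equate the mass of a tissue fraction with one ingredient. When several things feed a total, naming it after one inflates that one's share. In brain mapping, the mismatch between hand-marked landmarks gets blamed on alignment software, though much can come from the person marking.

Your hidden contributors are other histones. You would deliver less H3 than intended and credit it with their effects.

On the limited evidence available, VIII-S is chiefly H4 and H2 variants, with H3 a minor component. Make your stock from recombinant or individually purified H3, and dilute to 15.3–76.5 mg/L. If you also run VIII-S, dose it in mg/L as "mixed core histones" and record the lot. Verify its composition by LC-MS/MS and a 15% gel, since its effects on fibrin cannot identify it.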